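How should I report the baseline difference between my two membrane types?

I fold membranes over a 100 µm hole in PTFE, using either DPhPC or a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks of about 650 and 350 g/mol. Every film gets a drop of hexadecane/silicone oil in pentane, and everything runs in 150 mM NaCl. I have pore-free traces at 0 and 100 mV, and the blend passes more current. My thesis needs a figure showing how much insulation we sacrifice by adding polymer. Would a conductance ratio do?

That ratio would charge the polymer with a leak that may come from your pretreatment. These hybrids are reported to leak with hexadecane/silicone oil and seal with hexadecane alone, while pure DPhPC works with either. Treating every film alike may therefore have handicapped just one membrane.

Once the pentane evaporates, the oil stays behind as the rim holding the membrane. Folding a new membrane leaves that oil in place, so more repeats will not settle this. Change the preparation instead.

1. Take a fresh film and a chamber free of silicone residue.
2. Put a drop of 4% v/v hexadecane in pentane on the aperture and wait about two minutes. Do this for the DPhPC controls as well.
3. Add buffer, followed by your 1:1 blend at 5 mg/mL in pentane, or lipid alone for controls. Lower and raise the buffer past the hole, then allow five to ten minutes for equilibration.
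4. With no pores present, use steady currents to calculate G = [I(V) − I(0)]/V. A reasonable target is below 0.1 nS, which is 10 pA at 100 mV. Check capacitance too, since a plug of oil also insulates nicely.
5. Make several independent membranes for each of the four combinations of composition and pretreatment, keeping silicone away from the hexadecane-only equipment.

Plot all four groups. If only the hybrid with silicone oil has excess conductance, you have an oil incompatibility, and the two hexadecane groups give the fair comparison for your thesis. That check is worth doing because the evidence is only qualitative, with no reported leak size or mechanism, although your conditions match it closely.

If you later add pores, measure their conductance afresh in the blend. A pore with several oligomeric sizes may favor a smaller one there.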